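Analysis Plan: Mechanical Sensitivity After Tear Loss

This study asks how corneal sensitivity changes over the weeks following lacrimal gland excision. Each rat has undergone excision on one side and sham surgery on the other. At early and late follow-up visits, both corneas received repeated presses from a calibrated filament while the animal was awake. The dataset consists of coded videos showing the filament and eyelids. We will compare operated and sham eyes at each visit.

The obvious analysis would count an application as positive whenever a blink accompanies it. We will not make that the primary outcome, because recently operated eyes can blink less than controls under pressure yet blink often on withdrawal. Pooling could therefore reverse the apparent effect.

A blinded scorer will mark the frames at which the tip meets and leaves the cornea. Closures beginning between them, including any that dislodge the filament, are pressure blinks. New closures within half a second afterward are release blinks. That window is provisional and will be settled on pilot footage.

Each application will be classed as pressure only, release only, both, or neither. For N valid applications, the primary outcome is 100 × (pressure only + both) / N. At every visit we will also report 100 × release only / N and the sum of these two scores.

If the primary outcome falls below sham while the sum exceeds sham, we will report reduced pressure responses with increased release blinking. Support for this pattern is narrow, so we will check for it at each visit and compare responses with equally long unstimulated windows.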